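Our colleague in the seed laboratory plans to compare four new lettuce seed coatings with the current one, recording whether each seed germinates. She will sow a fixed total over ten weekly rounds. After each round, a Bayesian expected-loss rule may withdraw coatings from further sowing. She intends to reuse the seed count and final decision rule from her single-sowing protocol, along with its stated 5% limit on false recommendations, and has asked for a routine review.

The 5% claim needs rechecking. Withdrawing arms this way increases false positives in a simulated three-arm clinical design, even with the same total and final rule. Five coatings may behave differently, so she should test her own scheme.

She should simulate at least 5,000 experiments with identical germination rates and withdrawals active, counting how often any new coating is recommended. If that is below 5%, her schedule stands. Otherwise, she should postpone withdrawals one round at a time, with total seeds fixed. We will approve the earliest passing schedule once its power is confirmed.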